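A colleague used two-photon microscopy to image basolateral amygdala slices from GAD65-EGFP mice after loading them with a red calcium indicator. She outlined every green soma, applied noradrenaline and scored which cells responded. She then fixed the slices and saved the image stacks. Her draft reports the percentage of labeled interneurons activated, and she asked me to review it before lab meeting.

The imaging is sound, but the denominator probably mixes two cell classes. This line earned its reputation for interneuron selectivity in cortex and hippocampus. In the basolateral amygdala, something like one green cell in three appears to be a principal neuron. Her percentage could therefore be too high or too low, depending on how those neurons respond.

I recommend staining the saved slices for CaMKII alongside interneuron markers and aligning them with the live stacks. Each outlined soma should be classed as inhibitory, principal or unresolved. The excitatory marker is essential, since without it principal neurons simply look like interneurons that failed to stain. She should then divide responding confirmed interneurons by all confirmed interneurons imaged, report the other groups separately, and see whether adding unresolved cells changes her conclusion.

Evidence for the one-in-three figure is thin. She can check it in sections from several mice by dividing CaMKII-positive green cells by all green cells examined, ideally backed by Slc17a7 and Gad1 probes. For now, her result describes EGFP-positive cells only.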